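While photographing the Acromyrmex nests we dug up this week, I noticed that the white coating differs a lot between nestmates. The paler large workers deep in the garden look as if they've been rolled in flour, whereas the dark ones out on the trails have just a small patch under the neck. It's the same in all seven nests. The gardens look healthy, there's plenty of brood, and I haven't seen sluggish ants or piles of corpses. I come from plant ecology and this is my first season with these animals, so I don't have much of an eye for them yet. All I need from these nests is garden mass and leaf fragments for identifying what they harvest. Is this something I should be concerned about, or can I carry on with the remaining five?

You can carry on with the remaining five. What you describe is normal for Acromyrmex. The white coating is almost certainly Pseudonocardia, a bacterium that the ants grow on their cuticle and whose antifungal compounds help protect the garden from the parasitic fungus Escovopsis.

The difference between nestmates reflects age and job. Large workers acquire the bacterium just after emerging and become covered within about two weeks, while they are still pale and working in the garden. As they age, darken and start foraging, the coating recedes to a patch on the underside of the thorax, just behind the head. A fungal disease would instead show up as sluggish or dying ants and fuzzy corpses.

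The coating won't affect either of your measurements, so your effort is better spent on consistent sampling:

- Check for additional chambers, since some species divide their garden among several.
- Remove soil, ants and brood the same way as for the first seven nests. If you want dry mass, dry the garden at about 60 °C to constant weight.
- Pick out leaf fragments before drying. The most recognisable come from the fresh upper garden or from returning foragers, which are easiest to intercept before you dig.
- Press the larger fragments, and put a few in silica gel in case you need DNA barcoding.

Keep the photographs labelled by nest, along with a few large workers in 95% ethanol. Acromyrmex species can be hard to tell apart, and vouchers will let someone confirm which you sampled.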